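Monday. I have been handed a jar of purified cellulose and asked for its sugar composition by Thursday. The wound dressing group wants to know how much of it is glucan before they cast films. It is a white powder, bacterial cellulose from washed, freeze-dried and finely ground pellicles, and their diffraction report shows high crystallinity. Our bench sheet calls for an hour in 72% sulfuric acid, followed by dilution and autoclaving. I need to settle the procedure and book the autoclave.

Is there any reason to depart from the sheet? The hour can fail with coarse, agglomerated microcrystalline cellulose, probably because acid is slow to enter the densely packed material. Some cellulose stays solid and glucan comes out low. For such a powder I would ball-mill and try four hours at room temperature.

This jar holds finely ground bacterial cellulose, though, for which an hour is normally enough. The diffraction report does not change my mind, since crystallinity is a poor guide to which powders resist. I will follow the sheet.

First I will dry the powder and accurately weigh three portions of about 5 mg. Each gets 50 µL of 72% (w/w) sulfuric acid, mixed in until everything is wet, and then stands for one hour at room temperature. Next I will carefully add 1.45 mL of water and autoclave for an hour at 121 °C, with sugar recovery standards in the same load. After centrifuging, I will look for a pellet and analyse the supernatant.

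For each polymer, my spreadsheet needs this formula:

Percentage = 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional recovery of the standard).

I will enter concentration in mg/mL, volume as 1.5 mL and mass in mg. The anhydro factor removes the water gained during hydrolysis, and is 0.90 for hexoses and 0.88 for pentoses.

As with any sample, I will add the percentages on the basis of weighed mass, since rescaling them to 100 would conceal a loss. I expect no pellet and a total close to 100, in which case I can send the group the mean and spread of the triplicates. I am booking the autoclave for tomorrow, an hour after the acid goes in.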